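In mouse basolateral amygdala, one month after α-synuclein fibrils are injected into the striatum to seed aggregation, the fraction of vGluT1-marked nerve terminals that stain for α-synuclein depends sharply on the antibody. Syn1, which binds residues 91–99, labels about a quarter, whereas Syn9027, which binds residues 130–140, labels about three quarters. Yet both show mean intensity falling by roughly a third or a little more, and terminal density is unchanged. Counting with Syn1 alone would suggest that most terminals are empty, although most still stain with Syn9027.

One possible explanation is that aggregation hides Syn1's binding site. Alternatively, a real, moderate loss of protein may push many terminals below one antibody's detection cutoff but not the other's. Which antibody is nearer the truth isn't established.

Before interpreting how far staining falls, run this check on a few seeded and unseeded animals.

1. Stain adjacent sections in one run, each for vGluT1 and one of the two antibodies. Include negative controls, ideally knockout tissue.
2. Select terminals by vGluT1 alone, and count their density to check for terminal loss. A workable recipe is to outline 20 terminals per image and measure their background-subtracted α-synuclein intensity.
3. Score the positive fraction, holding each antibody's cutoff fixed across groups. Average within animals, and calculate percent intensity loss as 100 × (1 − seeded mean / unseeded mean).
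4. Divide each terminal's intensity by that antibody's unseeded mean. Compare the scaled distributions, applying several identical cutoffs above background to both.

If the antibodies agree throughout, continue with one. If a gap closes at matched cutoffs, it comes from scoring, so report intensity. If it persists, report both antibodies and try antigen retrieval, a treatment that can expose hidden binding sites. Syn1 signal that recovers more in seeded than in unseeded tissue points to masking; otherwise, the cause remains open.

Either antibody is enough for counting positive vGluT1 terminals in unseeded wild-type mouse basolateral amygdala, where both label most of them. Syn1 alone also suffices for asking only whether staining falls in this seeded model.

Whether the disagreement extends to other terminal types, regions, time points, cultures, transgenic mice, human tissue, or aggregating proteins such as tau isn't established. In those cases, run the check with two antibodies to well-separated sites. Whenever you score a dimmed signal as positive or negative, even without aggregation, vary the cutoff, since this needs no extra staining.

In seeded amygdala, measure the fall with both antibodies and report intensity and positive fraction for each. Do not call terminals empty on one antibody's evidence.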